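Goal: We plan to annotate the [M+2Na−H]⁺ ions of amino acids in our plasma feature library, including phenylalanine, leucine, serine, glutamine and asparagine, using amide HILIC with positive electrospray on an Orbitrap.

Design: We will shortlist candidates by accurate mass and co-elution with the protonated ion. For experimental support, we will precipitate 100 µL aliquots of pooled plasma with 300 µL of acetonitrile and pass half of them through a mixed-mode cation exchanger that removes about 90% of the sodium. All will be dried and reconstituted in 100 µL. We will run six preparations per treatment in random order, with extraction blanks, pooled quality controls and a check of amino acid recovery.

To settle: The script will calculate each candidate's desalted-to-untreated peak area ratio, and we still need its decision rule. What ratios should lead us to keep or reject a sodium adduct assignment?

An [M+2Na−H]⁺ ion forms in the electrospray droplet, so its area depends on the sodium reaching the source at the moment the amino acid elutes. That need not track the sodium in our vial. On amide HILIC, injected sodium is retained and leaves as its own band, while solvents, additives, glass and the column supply a background throughout the run. An amino acid eluting away from the band may draw mostly on that background, so a real adduct could give a ratio near one after 90% desalting. Another, eluting within the band, could fall steeply. Phenylalanine and leucine come off well before serine, glutamine and asparagine, so we should not expect one threshold to suit them all.

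A fall would not be conclusive either. The exchanger can retain amino acids and other cations, so an unrelated compound could disappear along with the sodium. Our recovery check will reveal losses of the amino acids themselves, but says nothing about an unknown at the candidate mass. Removing salt can also relieve ion suppression, which could hold a real adduct steady or even raise it. Dividing by the protonated ion would help with recovery, but would still leave us ignorant of the sodium in the spray.

Drift and preparation scatter are well covered by randomization, six replicates and pooled controls, and the blanks should expose peaks introduced by the cartridge. We can therefore expect precise ratios, but I am confident that no cutoff would reliably separate true assignments from false ones.

We should give the script no keep or reject rule based on desalting, and instead change sodium where the ions form. We can run untreated extract with a low concentration of sodium acetate infused after the column, comparing it with the same flow of solvent alone. We would keep candidates that sit 43.9639 above the protonated ion, match its peak shape and rise reproducibly relative to it when sodium is added. Authentic standards of the five amino acids should go through the same comparison, to show that the dose produces a response at each retention time. We would reject a candidate that fails to respond where its standard clearly does, and leave it unresolved if neither responds.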